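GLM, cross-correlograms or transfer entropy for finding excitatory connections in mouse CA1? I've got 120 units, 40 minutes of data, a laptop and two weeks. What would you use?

I'd use cross-correlograms. They're the standard in CA1, they run in minutes on a laptop, and you can judge each connection by eye. Expect mostly pyramidal-to-interneuron connections, which are strong and fast. Pyramidal-to-pyramidal connections are sparse and weak, so 40 minutes will reveal very few with any method.

Compute correlograms in 0.4 ms bins over 50 ms either side of zero. Estimate the slow baseline by convolving with a partially hollow Gaussian (10 ms standard deviation, 60% hollow fraction), then use a Poisson test for excess counts at 0.8 to 2.8 ms. The usual criteria are p below 0.001 against baseline and a peak significantly above the anticausal side, following English and colleagues (2017, Neuron). CellExplorer has this kind of detection built in, with a curation interface. You have 14,280 ordered pairs, so estimate your false positives by running the same test on jittered spikes. Report strength as spike transmission probability, the excess count divided by the number of presynaptic spikes.

Spend the first few days on sorting quality and on classifying cells by waveform width and autocorrelogram. Then run the detection and inspect every hit. Be wary of peaks centred on zero, which suggest shared input, and of same-shank pairs, where missed overlapping spikes leave an artificial central gap. A bursting cell split into two units can also mimic a synapse, so check for similar waveforms with a smaller second spike. In week two, confirm that hits appear in both halves of the recording and survive excluding ripples.

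A GLM is the better choice if theta or ripple synchrony leaves many peaks ambiguous, or you need to control for other recorded cells. GLMCC fits the correlograms directly and would make a manageable second check. I'd skip transfer entropy, which needs more data and tuning, and doesn't itself distinguish excitation from inhibition. Whichever you use, treat pairs with few spikes as untested rather than unconnected.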